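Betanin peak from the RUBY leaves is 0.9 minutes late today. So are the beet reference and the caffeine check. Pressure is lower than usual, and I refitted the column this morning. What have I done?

Most likely you've left a small leak at the column inlet. Lower pressure with everything running late means less flow through the column, so your RUBY sample isn't at fault.

1. With the pump running, hold dry tissue against each fitting you touched. If it gets damp, stop the flow, push the tubing fully home and retighten, replacing any deformed ferrule.
2. If everything is dry, collect the effluent for five minutes. If the volume is short, purge each pump channel, then suspect a check valve.
3. If flow is correct, confirm the column, mobile phase and method, and prime the organic line.

Equilibrate for ten column volumes and inject caffeine. Once pressure and retention are back, rerun today's samples, since a leak can also reduce peak areas.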